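A quick look at yeast run-on data suggests that short genes are transcribed far more actively than long ones. Yet this assay, which labels growing RNA, falls off with length more steeply than independent polymerase measurements do, possibly because polymerases advance during labelling. More generally, when a side characteristic influences a readout, its contribution is easily reported as the biology of interest.

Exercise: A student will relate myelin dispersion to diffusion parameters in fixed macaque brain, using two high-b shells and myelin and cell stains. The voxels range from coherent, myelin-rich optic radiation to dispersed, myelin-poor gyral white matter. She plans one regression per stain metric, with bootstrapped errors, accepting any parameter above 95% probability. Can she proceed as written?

Solution: Her voxels are ordered by dispersion, but also, in reverse, by density. Density contaminates her slope much as length contaminates the transcription ranking. It contributes a small change in spherical mean, the main feature distinguishing fewer axons from more dispersed ones. Extra-axonal space replacing axons is therefore likely to clear her threshold, and bootstrapping will not expose the error.

She should replace the separate regressions with a single fit containing an intercept and both stains' centred densities and dispersions. She can then score the adjusted myelin dispersion slopes, checking for effectively unchanged shell means. Her original fits remain useful as a diagnostic, since a different winner reveals variance shared between metrics.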